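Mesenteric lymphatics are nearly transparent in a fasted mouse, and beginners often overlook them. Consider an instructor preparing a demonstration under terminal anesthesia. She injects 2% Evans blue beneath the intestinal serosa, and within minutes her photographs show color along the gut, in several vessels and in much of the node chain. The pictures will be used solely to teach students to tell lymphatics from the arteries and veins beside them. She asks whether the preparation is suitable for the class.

It is suitable, and she should continue with Evans blue. Its spread becomes a problem when a short segment must be assigned to a particular node. That task calls for 10 µl of Chinese calligraphy ink, which stays local and drains within seconds, whereas India ink and graphite do not visibly drain at all.

Her pictures, however, serve only to show what lymphatics look like. No conclusion depends on where the lymph originated, and filling several vessels provides more examples. She can inject as before, wait a few minutes and photograph the blue channels beside the blood vessels.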